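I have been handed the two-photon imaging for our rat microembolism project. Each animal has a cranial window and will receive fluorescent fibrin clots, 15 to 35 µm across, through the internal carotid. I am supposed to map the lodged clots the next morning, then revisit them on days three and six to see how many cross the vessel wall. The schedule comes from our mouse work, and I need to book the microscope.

By the next morning I may have nothing to map. Clots this small can last days in mice, yet vanish from rat vessels and parenchyma within 24 hours. The evidence is thin, so I will pilot our preparation, imaging immediately and at 1, 3, 6 and 24 hours. I will mix in a low, known dose of differently colored polystyrene beads, because otherwise clearance and a failed injection look alike. Then I will book the fibrin sessions for hours when clots remain. For wall crossing over days, I will follow beads.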